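A pharmacologist would expect an inhibitor's inactive isomer to be the gentler compound. However, PIR3.5, the control for IPA-3, is the more lethal of the pair in some leukemia lines, for reasons still unexplained. Counting that death as background would erase any real effect of IPA-3. In general, a control can be subtracted only if the test sample shares its background.

**Apply it**

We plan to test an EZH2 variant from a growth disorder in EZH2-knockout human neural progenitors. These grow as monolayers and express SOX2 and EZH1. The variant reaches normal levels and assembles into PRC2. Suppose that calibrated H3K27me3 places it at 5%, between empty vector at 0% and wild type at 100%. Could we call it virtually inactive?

The score assumes that cells without the protein have the same background as cells with it. Any signal peculiar to the reference will be wrongly taken off the result.

| Role | Drug assay | Rescue assay |
|---|---|---|
| Test | IPA-3 | Variant |
| Presumed blank | PIR3.5 | Empty vector |
| Blank's own contribution | Killing | Possible extra methylation by EZH1 |
| Mistaken verdict | No specific killing | Almost no catalysis |

The variant could therefore retain considerably more than 5%.

**What to know and do**

EZH2 knockout increases EZH1 protein in a leukemia line, and both active and inactive EZH2 reverse the increase. Only the unrescued cells appear to have this compensation. Whether progenitors behave likewise needs checking.

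The drug assay calls for independent perturbations, but here a better blank is available. Run catalytically dead EZH2 Y731F at matched expression, verify assembly, and compare EZH1 across arms. If the original zero was inflated, empty vector should exceed Y731F in H3K27me3. Rescore the variant with Y731F as 0% before describing its activity.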